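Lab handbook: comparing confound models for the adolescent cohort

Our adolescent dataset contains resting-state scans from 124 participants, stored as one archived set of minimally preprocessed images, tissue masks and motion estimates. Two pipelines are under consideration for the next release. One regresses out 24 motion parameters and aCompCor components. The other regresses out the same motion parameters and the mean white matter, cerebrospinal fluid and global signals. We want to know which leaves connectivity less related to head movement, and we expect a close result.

A close comparison calls for about ten complete reruns when a pipeline includes ICA-AROMA, particularly with DiCER afterward, because the random start of the ICA shifts results for the whole cohort. Both pipelines here use only averaging, standard principal components and linear regression on fixed inputs. They are deterministic, so process the cohort once with each.

1. Use the same participants, parcellation and filter settings for both. Any difference can then be attributed to the confound model.

2. Run each pipeline once and compute each participant's connectivity matrix. Further runs would return the same matrices.

3. For every edge, correlate connection strength with mean framewise displacement across participants. This gives QC-FC, our measure of the remaining association with movement.

4. Summarize the edges by their signed mean and their median absolute value. The first shows overall bias, while the second catches positive and negative associations that would otherwise cancel.

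5. Calculate the rank correlation between QC-FC and the distance between regions. Motion often affects short and long connections differently, and global signal regression can improve the overall summary while increasing this dependence.

6. Check a measure of preserved signal, such as the contrast between within-network and between-network connectivity. A pipeline can score well on QC-FC by removing neural signal along with the noise.

7. Resample participants with replacement a few thousand times, using the same resample for both pipelines, and recalculate the difference in each summary. Take the 2.5th and 97.5th percentiles as a 95% interval. The uncertainty here comes from who was sampled, and pairing respects the fact that both pipelines saw the same people.

8. Report one set of results per pipeline, with the intervals and software versions, so that others can reproduce the comparison. If an interval includes zero, say that the measure does not clearly separate the pipelines.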